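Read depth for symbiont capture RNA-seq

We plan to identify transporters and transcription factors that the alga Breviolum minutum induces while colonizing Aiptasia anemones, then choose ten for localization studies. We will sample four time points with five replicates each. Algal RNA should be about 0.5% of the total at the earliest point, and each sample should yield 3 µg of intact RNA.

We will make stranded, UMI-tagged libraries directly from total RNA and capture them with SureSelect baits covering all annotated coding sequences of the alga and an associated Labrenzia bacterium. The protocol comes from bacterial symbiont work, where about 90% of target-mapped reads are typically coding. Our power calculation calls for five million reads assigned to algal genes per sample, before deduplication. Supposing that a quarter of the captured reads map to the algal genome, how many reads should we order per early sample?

Five million divided by 0.25 and then by 0.9 gives about 22 million reads, but that assumes a read mapping to the alga is as likely to count toward a gene as one mapping to a bacterium. Bacterial genomes are mostly coding. Breviolum has a large, intron-rich genome with many repeated genes, so the 90% figure is unsafe to borrow.

Your RNA is intact, so degradation is not the concern. Input also looks workable, since 3 µg contains about 15 ng of algal RNA, although only a few percent of that will be messenger RNA. Duplicates may be plentiful, but your target is defined before deduplication. Reads taken by Labrenzia are already allowed for in the one-quarter figure.

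The real risk lies within that quarter. Your libraries have had neither poly(A) selection nor rRNA depletion, so they enter capture overwhelmingly ribosomal. Nonspecific carryover alone should contribute little algal rRNA, but a few baits matching ribosomal sequence in imperfect gene models could recover a great deal. Abundant host rRNA can also align to conserved algal regions. Those reads would count as genome-mapped without helping your analysis, and untranslated sequence and ambiguous matches among gene copies would reduce assignment further.

I am fairly sure 22 million would fall short, but much less sure by how much, and results differ between labs on whether eukaryotic capture from total RNA leaves a low share of countable reads. If half the algal reads are assigned, you need 40 million, whereas at one fifth you need 100 million.

I would budget 100 million reads per early sample, counting pairs if paired-end, as a deliberately cautious allowance. Before placing the full order, sequence the early captured libraries shallowly and measure the fraction of all reads assigned to algal protein-coding genes after removing rRNA matches. Five million divided by that fraction is the depth to order.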